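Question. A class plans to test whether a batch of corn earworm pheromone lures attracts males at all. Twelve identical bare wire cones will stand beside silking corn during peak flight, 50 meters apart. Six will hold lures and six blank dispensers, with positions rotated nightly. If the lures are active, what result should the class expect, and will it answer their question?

Model answer. The counts depend on an animal finding an object, which it may do by sight as well as smell. An inconspicuous trap can therefore yield a modest catch with a good attractant. Corn earworm males appear to respond to brightness against foliage, and bare wire catches fewer than wire wrapped in white cheesecloth.

That shortfall may well occur here. To mislead the class, however, it would have to be confused with the treatment, or the conclusion would have to rest on absolute numbers. Neither applies, because baited and blank cones look alike and the question is only whether adding a lure brings in males.

Expect clearly more males in the baited cones and few or none in the blanks. That would demonstrate attraction, so the class should run the test as planned.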